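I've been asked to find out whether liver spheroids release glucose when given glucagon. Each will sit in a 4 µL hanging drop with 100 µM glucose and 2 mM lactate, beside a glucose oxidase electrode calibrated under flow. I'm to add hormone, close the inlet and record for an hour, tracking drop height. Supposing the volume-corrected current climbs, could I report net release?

What bothers me is that closing the inlet removes an exit that existed during calibration. Whenever a detector counts something made from the analyte, the reading depends on how fast that something leaves as well as how fast it forms.

My electrode really counts hydrogen peroxide. With nothing rinsing it away, current can climb even as glucose drops. I could end up reporting release from spheroids that are net consumers.

So a rise alone won't do. The interference varies between setups, and I need its size in mine. I'll put an enzyme-free, hydrogel-coated electrode in every drop and run tissue-free drops for the same hour. If that electrode stays quiet and the empty drops read 100 µM after evaporation correction, I can use the calibration.

Otherwise I must model peroxide alongside glucose: measure its clearance constant in a stopped peroxide-only drop, record for hours, and fit two exponentials to the corrected current. The exponent that isn't clearance gives glucose depletion. That model covers only uptake, so before claiming release I'll assay glucose in harvested drops.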